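A nearly normal titre might persuade you that a filtered baculovirus stock is unharmed. This laboratory delivery vehicle can carry both genes and loose protein into cells, however, and filtering the concentrate can wreck protein delivery while barely touching gene delivery. The filter probably tears the envelope and spills the cargo.

A good positive control misleads in the same way when you capture RNA–DNA hybrids from purified yeast DNA. Hybrids at a continuously active gene come through, while those at a rapidly induced gene can be missed, probably having collapsed during extraction. In neither case can the tough component vouch for the frail one.

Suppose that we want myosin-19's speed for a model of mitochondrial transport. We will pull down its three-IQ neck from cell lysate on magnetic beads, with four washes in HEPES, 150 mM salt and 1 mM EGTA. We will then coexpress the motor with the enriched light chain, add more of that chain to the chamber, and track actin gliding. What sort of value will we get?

We are rebuilding a machine from the parts that survive a separation, so any easily shed part will be left out. The regulatory light chain comes through, as the viral genes and stable hybrids do. Calmodulin is our spilled cargo, although it probably just dissociates. Expect under half of full speed, and a model that underrates this motor.

The EGTA pulldown picks out the strongest binder and can miss calmodulin altogether, even though reconstitution points to two calmodulins and one regulatory chain in EGTA. Put a 1 mM calcium pulldown beside it, because this particular myosin yields calmodulin there. Keep the gliding assay calcium-free, and titrate each chain alone and with the other, covering 0–10 µM calmodulin. Spare regulatory chain slows the calmodulin-loaded motor, probably by displacing calmodulin. Let coexpression provide that chain, and give your model the plateau speed from the calmodulin titration.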